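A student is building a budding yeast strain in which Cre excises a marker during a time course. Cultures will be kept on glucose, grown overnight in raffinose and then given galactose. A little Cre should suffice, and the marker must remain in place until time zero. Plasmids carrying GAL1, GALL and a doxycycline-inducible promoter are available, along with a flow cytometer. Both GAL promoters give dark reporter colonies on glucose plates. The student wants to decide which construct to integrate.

**Question 1. Which promoter is the best starting point, and why?**

Start with single-copy, full-length GAL1. GALL is tempting because it is about 50-fold weaker when induced, yet it leaks more in raffinose. Dark colonies on glucose conceal this, since Mig1 adds repression there. In raffinose, silence depends on Gal80 inhibiting Gal4, and complete inhibition needs two adjacent Gal4 sites. GALL keeps only one of the pair, which probably explains its leak. Doxycycline systems are not automatically tighter either. If GAL1 makes too much Cre, test a shorter pulse or a destabilized protein.

**Question 2. How should the student compare the candidates?**

First, integrate each promoter as a verified single copy driving the same fluorescent protein. Leave off any degron, because rapid degradation hides weak expression.

Second, measure steady-state fluorescence in every medium used before induction, above all raffinose. Grow reporter-free cells in each medium to obtain its autofluorescence, and also measure fully induced GAL1 with its own blank.

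Third, calculate the following for each candidate:

Leak = (uninduced signal − matching blank) / (fully induced GAL1 signal − matching blank).

Fourth, follow induction and shutoff in single cells with a destabilized reporter. Expect GALL to fluctuate and to decline after roughly an hour and a half. Choose the tightest promoter that is sufficiently fast, strong and uniform.

**Question 3. Does an undetectable signal prove that the marker will stay intact?**

It does not, because a rare burst of Cre can cause permanent excision without visible fluorescence. Reporters do not give recombination rates, and rankings may shift with strain or construct. Maintain the finished strain on glucose, then score the fraction lacking the marker after raffinose growth and in an uninduced control at the last time point. If that fraction is too high, shorten the raffinose step or add a second control over Cre activity, such as hormone dependence.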